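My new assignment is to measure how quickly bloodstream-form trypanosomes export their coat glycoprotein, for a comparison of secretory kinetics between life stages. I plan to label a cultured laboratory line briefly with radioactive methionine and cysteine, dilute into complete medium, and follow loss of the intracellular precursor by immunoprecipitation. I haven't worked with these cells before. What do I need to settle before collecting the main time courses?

I need to know whether dilution gives me a clean start. In VSG-expressing procyclic Sec23/24 RNAi lines, labeled VSG builds for about half an hour afterward, disguising early loss and making export seem sluggish. Cycloheximide at the start of the chase fixes that. If, as seems likely, ongoing translation is responsible, my cells could do the same. But if halting translation changes their trafficking, adding the drug blindly would distort the rate I want.

I'll divide one pulse three ways: plain dilution, dilution with cycloheximide at a dose within the standard 10–100 µg/mL, and washout into excess unlabeled Met/Cys. At 0, 10, 20, 30 and 60 minutes, I'll measure TCA-precipitable counts and total reporter in cells plus medium. Those will reveal any rise and which treatments stop it. I'll also carry all three arms onward and compare their later decay rates for treatment effects.

If neither measurement climbs after plain dilution, I'll stay with it. Otherwise, I'll adopt a treatment that stops the climb and leaves later decay unchanged.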